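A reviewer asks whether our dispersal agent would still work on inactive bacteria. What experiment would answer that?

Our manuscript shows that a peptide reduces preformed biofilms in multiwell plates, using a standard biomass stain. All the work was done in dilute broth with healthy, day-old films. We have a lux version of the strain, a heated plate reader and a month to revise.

You can arrest the films with sodium azide, provided you demonstrate the arrest. Simply adding the usual 0.02–0.2% risks a false claim that the peptide works on inactive cells. Expect to need far more: about 6% (w/v) for 2 hours in the case of established Salmonella in weak broth.

That value has not been widely tested, so begin with an overnight series from 0.5% to 10%, plus an untreated control, and measure light four times an hour. Find the gentlest treatment that flattens the trace to background for as long as your assay lasts. Check by staining that it leaves the film in place.

Next, pretreat and set up four groups: peptide and vehicle in continued azide, and peptide and vehicle after azide removal. Stain at 2 and 4 hours, expressing each blank-corrected peptide value as a percentage of its own vehicle. If azide blocks dispersal, the convincing evidence is its return in the removal group. Tell the reviewer that chemical arrest may differ from natural dormancy.

These quantities can kill, so use a fume hood and wash plates before any acid touches them.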